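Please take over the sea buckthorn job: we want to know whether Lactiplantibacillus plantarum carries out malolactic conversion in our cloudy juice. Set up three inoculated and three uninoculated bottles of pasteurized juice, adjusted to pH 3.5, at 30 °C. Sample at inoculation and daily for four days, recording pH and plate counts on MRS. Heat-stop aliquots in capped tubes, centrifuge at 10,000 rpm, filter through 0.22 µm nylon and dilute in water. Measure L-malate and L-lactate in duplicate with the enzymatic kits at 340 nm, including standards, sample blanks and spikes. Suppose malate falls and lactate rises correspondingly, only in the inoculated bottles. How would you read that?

The first thing to compare is the malate available with the other possible sources of lactate. Sea buckthorn juice contains very roughly 10 to 20 g/L of malic acid, or 75 to 150 mM. Malolactic conversion gives one L-lactate per L-malate, so complete conversion would yield about 7 to 13 g/L of lactic acid. L. plantarum also makes lactate from sugar, and your kit would miss the D-isomer. However, sugar fermentation alone would not explain malate disappearing in step with the rise in L-lactate.

The juice could also trouble the assay, since it is cloudy, oily, pigmented and rich in ascorbate. Bringing that much malate into the kit's range takes roughly a hundredfold dilution, which greatly reduces any background left after centrifuging and filtering. Your blanks and spikes would reveal remaining absorbance or enzyme inhibition. Nylon can bind some acid, but a small filter's capacity should be slight against these concentrations, and the controls receive the same handling.

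Acidity and phenolics might restrict growth at pH 3.5, but cells can convert malate without multiplying, so flat plate counts would not undermine the result. Nor would a small pH change in such a strongly buffered juice. Conversion might finish between daily samples, which would obscure its rate but preserve the overall balance. Heat-stopping limits further reaction in the tubes, while the uninoculated bottles account for juice enzymes, surviving microbes and evaporation.

I would go ahead as planned and read a roughly mole-for-mole exchange, confined to the inoculated bottles, as malolactic conversion by L. plantarum in your juice at pH 3.5 and 30 °C. The risk of an artefact producing that pattern is low, and I would be confident in the reading.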